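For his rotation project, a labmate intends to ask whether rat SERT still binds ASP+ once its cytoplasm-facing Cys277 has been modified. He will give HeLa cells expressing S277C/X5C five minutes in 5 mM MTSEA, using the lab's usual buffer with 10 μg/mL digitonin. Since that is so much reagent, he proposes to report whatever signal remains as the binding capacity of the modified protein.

Remaining binding can come from transporter that the reagent never reached. At his digitonin dose, poor permeabilization leaves about half the binding even with 5 mM MTSEA, although full modification abolishes it. His interpretation would therefore be wrong.

He should measure membrane ASP+ binding, since adequate detergent nearly abolishes uptake, and normalize to MTSEA-free cells given the same detergent dose. The X5C parent belongs alongside and should be inhibited a few hundred times more slowly. Above all, he should raise digitonin to 25 μg/mL before running the experiment.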